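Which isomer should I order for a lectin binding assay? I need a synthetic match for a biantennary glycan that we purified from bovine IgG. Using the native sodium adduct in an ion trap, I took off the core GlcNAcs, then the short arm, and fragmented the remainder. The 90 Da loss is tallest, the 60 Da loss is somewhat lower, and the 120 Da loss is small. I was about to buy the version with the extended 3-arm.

You removed the short arm last, and that matters. Cleaving the 3-arm from a 3,6-branched mannose leaves a 1→6 ion whose 60, 90 and 120 Da losses run about 4:6:1, instead of the usual 5:3.5:1. Your description thus fits an extended 6-arm, with no mixture needed. A 1→3 linkage requires a 90 Da loss at least five times either other loss. Before buying, repeat with the core removed last, and order the 6-arm isomer if you get roughly 5:3.5:1. Support for these numbers is limited, so confirm them with a standard.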